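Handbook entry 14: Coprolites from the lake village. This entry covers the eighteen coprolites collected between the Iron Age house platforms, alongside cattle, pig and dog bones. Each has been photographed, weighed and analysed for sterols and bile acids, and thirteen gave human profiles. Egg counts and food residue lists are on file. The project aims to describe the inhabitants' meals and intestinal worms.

1. Shotgun sequence interior material from all thirteen, however ordinary they look, because coprolites with human lipids may still be canine.
2. Check dog and human reads for short length and terminal C-to-T damage, since modern contamination can mislead.
3. Compare dog/(dog + human) read fractions with blanks, sediment and securely attributed coprolites, because no validated cutoff exists.
4. Count specimens as human when lipids and DNA agree. Exclude dog-dominated ones as possibly canine, so that villagers are not assigned dogs' meals and worms. Mark DNA failures "producer unconfirmed."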